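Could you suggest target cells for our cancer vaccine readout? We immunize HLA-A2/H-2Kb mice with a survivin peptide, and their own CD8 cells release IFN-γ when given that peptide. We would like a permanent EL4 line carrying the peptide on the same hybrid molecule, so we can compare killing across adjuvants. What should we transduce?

The customary choice is a single-chain trimer containing mouse β2m and Y84A or a disulfide trap. With your hybrid, either version can go entirely unrecognized, making every adjuvant seem ineffective.

Begin instead with human β2m, wild-type Y84 and H74L (mature numbering). Encode, consecutively, the human β2m signal peptide, your epitope, a cysteine-free glycine-serine linker of 15 residues, mature human β2m, another of 20 residues, and the hybrid heavy chain with its anchor. Transduce an irrelevant-epitope version in parallel.

Confirm expression with an antibody to human β2m. Then take effectors that kill pulsed cells expressing the untethered hybrid, and test lysis and IFN-γ against both lines, leaving some supernatant undiluted. Should only the pulsed cells work, change β2m species and groove residues individually, because their separate contributions are unknown.

That pilot matters, as support comes from a single epitope and TCR family, and your responses are polyclonal. Dense display may also exaggerate weak responses, so include a scarcely binding receptor if available. Killing these targets won't demonstrate recognition of naturally processed survivin.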